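Read hastily, a fluke gene that fails to rebound after hydroxyurea washout seems unconnected with stem cells. After all, the worms are growing again. But following a prolonged high dose, dividing cells remain scarce, perhaps because they are dead, so a true stem-cell gene could stay low too.

My other reading concerned streptozotocin. It singles out insulin-producing cells in cultured mouse islets only within a narrow dose range, and just above that nearly all cells die, by an unknown route. In both, I could mistake broad injury for information about one target.

Now for my own job.

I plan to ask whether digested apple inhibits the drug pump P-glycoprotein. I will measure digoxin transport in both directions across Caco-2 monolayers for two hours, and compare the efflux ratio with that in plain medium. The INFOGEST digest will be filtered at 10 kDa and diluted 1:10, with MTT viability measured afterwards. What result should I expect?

I am reading one specific activity through a whole tissue exposed to something harsh. If the tissue gives way, the activity will look suppressed whether or not I have touched it. My pump is the target, and the barrier is the casualty I might overlook. A leak adds flow in both directions and pulls the efflux ratio towards one, so I may see apparent inhibition even if apple does nothing. MTT could reassure me as falsely as the fluke's growth.

Even without intact enzymes, 10 kDa filtrate can cause a steep fall in electrical resistance at 1:10 with normal MTT. I will use 3 kDa, which usually leaves the barrier intact at 1:10, noting that it may remove micelle-borne inhibitors. I won't assume 1:5 is safe, as that varies by food. Since other laboratories get mixed results, I will check apple and water digests myself, and compare their efflux ratios only if both keep resistance and viability at 80% of control or above.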